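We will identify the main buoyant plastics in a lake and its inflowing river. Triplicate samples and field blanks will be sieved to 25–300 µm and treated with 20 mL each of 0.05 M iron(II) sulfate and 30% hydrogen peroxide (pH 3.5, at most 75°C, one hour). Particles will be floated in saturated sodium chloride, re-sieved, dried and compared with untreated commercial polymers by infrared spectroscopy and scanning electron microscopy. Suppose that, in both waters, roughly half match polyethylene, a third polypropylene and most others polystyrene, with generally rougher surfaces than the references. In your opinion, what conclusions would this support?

Your flotation step selects by density, so it is worth checking that it suits the question. Saturated sodium chloride, at about 1.2 g/mL, recovers polyethylene, polypropylene and polystyrene while losing most PET and rigid PVC. That would distort a total inventory, but you are asking about buoyant plastics. Just note that solid polystyrene floats in brine but sinks slowly in fresh water.

The other concern is that only your samples undergo Fenton treatment. These three polymers resist an hour under those conditions well, so changed infrared identities are very unlikely, and widespread roughening is unlikely too. Running the references through the procedure would cheaply check for etching or iron deposits.

Provided the blanks are low, I think you can conclude that polyethylene, then polypropylene, then polystyrene dominate the recovered 25–300 µm buoyant particles, by number, in both waters. Their rougher surfaces are consistent with environmental weathering and fragmentation, although commercial references have a different manufacturing history and roughness won't give you an age. The similar compositions are compatible with the river supplying the lake, but these polymers are too widespread to establish that source.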